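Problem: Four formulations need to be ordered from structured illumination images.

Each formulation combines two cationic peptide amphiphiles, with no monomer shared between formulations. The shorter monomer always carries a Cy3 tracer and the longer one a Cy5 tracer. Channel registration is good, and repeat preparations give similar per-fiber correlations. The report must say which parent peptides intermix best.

Remake every formulation with the fluorophores exchanged, which takes sixteen conjugates and eight co-assemblies in all. A dye can alter assembly differently on different monomers, even at 5 mol% and far from the β-sheet segment. Sharper optics and consistent repeats cannot correct a change in the fiber itself.

Check: Calculate zero-shift normalized cross-correlation for each fiber, and plot the two assignments separately, since both the center and shape of the distribution may move. Averaging them need not cancel the error. If the order changes, or means move about as much as formulations differ, use the images only to spot large blocks or self-sorting.

Remedy: Measure circular dichroism of dye-free mixtures near 220 nm at fixed total concentration, after titrating with base to a plateau. Departures from the composition-weighted pure signals beyond replicate error suggest mixing. Then dilute equimolar and pure fibers 100-fold into D2O, confirm that they persist, and follow each monomer's deuteration by mass spectrometry. Mixed partners approach similar kinetics. Report a qualitative order where both tests agree.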